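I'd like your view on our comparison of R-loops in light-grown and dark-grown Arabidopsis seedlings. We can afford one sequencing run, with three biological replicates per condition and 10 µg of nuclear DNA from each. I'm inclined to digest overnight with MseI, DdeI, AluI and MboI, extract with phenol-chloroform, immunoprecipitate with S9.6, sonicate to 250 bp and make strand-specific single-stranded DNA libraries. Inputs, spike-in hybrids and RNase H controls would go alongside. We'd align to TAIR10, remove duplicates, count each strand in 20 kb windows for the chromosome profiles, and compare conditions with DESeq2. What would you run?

Light changes much more in a seedling than its nuclear R-loops, so several things could pass for the difference you want. S9.6 also binds double-stranded RNA, but your libraries are made from DNA, and the RNase H controls will expose recovery that doesn't depend on a hybrid. Uneven digestion or altered copy number in etiolated tissue would appear in the inputs. A genome-wide shift could be flattened by DESeq2's default scaling, making unchanged regions seem to move the other way, but your spike-ins provide the independent scale for that.

Organellar DNA is a more convincing mimic. Plastids differ greatly between these conditions, some will contaminate the nuclei, and their R-loops are real and RNase H sensitive. Those reads could land on plastid-derived sequences in the nuclear chromosomes, just as mitochondrial reads could land on the large insertion near the chromosome 2 centromere. Inputs would only partly reveal this, since hybrids per copy may change along with copy number. However, TAIR10 includes both organellar genomes, so most such reads will align ambiguously, and I'd expect the risk to be confined to a few identifiable windows.

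Each 20 kb window averages over several genes, and opposing changes within one could cancel. That is acceptable for chromosome profiles, and the same reads can be counted more finely later. Sonicating after the immunoprecipitation leaves resolution set by the restriction fragments, which will be short with those four enzymes. Three replicates may miss subtle effects, though I'm fairly confident they will serve for so strong a contrast.

I'd run the bench protocol as you describe it, with the spike-ins supplying the DESeq2 size factors. At alignment, keep the chloroplast and mitochondrial sequences in the index and exclude reads that match them as well as they match the nucleus. Nothing here calls for extra libraries.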